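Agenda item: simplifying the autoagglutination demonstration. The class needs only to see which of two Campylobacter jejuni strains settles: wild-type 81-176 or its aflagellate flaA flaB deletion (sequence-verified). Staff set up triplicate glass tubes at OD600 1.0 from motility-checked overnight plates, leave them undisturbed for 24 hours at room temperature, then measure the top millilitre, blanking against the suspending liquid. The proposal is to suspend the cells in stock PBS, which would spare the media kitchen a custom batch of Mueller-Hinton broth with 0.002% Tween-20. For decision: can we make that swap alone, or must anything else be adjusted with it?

The Campylobacter autoagglutination assay is conventionally performed on plate-grown cells suspended in PBS at an OD600 near 1.0, left standing, and read from the upper layer after about a day. It works because glycosylated flagella make cells adhere to one another, forming clumps that sink much faster than single bacteria. Strain 81-176 has those flagella, and the flaA flaB deletion lacks the filament. The proposal therefore moves the demonstration towards the conditions on which the assay rests.

Loss of nutrients would matter if the readout required growth. However, C. jejuni does not grow at room temperature even in broth, and the cells arrive from the plates with their flagella already assembled. Viability may decline during a day in air, but the measurement is turbidity and settling does not require the cells to remain culturable. PBS also supplies near-neutral pH and enough salt to screen surface charge, so aggregation should proceed.

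Removing Tween-20 could let more cells stick to the glass or to each other. A trace of detergent is useful when cells must be kept dispersed or off surfaces, but clumping is the intended result here. Some wall adhesion or slow sedimentation of the mutant could shift the absolute readings, yet it is unlikely to erase the contrast between a largely cleared wild-type tube and a cloudy mutant tube. The class needs only that ranking, so agreement with earlier broth values is unnecessary.

The change in background colour is handled by the existing instruction to blank against the suspending liquid, which will now be PBS. Loss of motility through phase variation is addressed by the motility check, the deletion is sequence-verified, and triplicates will expose an accidentally disturbed tube. None of these safeguards depends on broth, and a separate trial would mostly reconfirm the usual form of the assay.

The swap to stock PBS can be approved on its own, with the density, tubes, temperature and timing unchanged.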